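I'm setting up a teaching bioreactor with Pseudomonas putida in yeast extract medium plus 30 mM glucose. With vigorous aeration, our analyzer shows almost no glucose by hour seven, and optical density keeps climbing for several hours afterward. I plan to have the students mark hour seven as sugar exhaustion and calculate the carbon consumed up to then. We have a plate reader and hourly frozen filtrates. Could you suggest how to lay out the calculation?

Hold off on that label, because much of the sugar carbon may still be dissolved at hour seven. P. putida can oxidize glucose to gluconate and 2-ketogluconate, then feed on them later. Your analyzer reports neither.

Run an enzymatic gluconate assay on the filtrates and on fresh medium, and have 2-ketogluconate checked, for instance by quantitative proton NMR. Ask the students to add the three concentrations at each hour, subtract that total from the starting total and multiply by six. With concentrations in mM, this gives mmol/L of sugar carbon consumed.

For illustration, if glucose were gone but the two acids totaled 21 mM, consumption would be 6 × (30 − 21) = 54 mmol/L. The analyzer alone would imply 180.

Have them graph the total beside optical density and mark exhaustion where it approaches zero. Yeast extract also supplies carbon, so growth alone cannot locate that point.

Keep these assays if you switch isolates, even to one with no annotated glucose dehydrogenase. Burkholderia without that annotation can still turn most of their glucose into gluconate.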